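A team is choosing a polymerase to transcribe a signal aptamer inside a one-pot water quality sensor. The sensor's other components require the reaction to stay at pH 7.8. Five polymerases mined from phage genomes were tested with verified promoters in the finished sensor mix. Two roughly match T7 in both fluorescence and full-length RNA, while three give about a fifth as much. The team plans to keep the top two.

**1. When can a ranking near pH 8 mislead?**

It can mislead when you are free to choose the reaction pH. Some phage polymerases peak sharply around 6.5 and look two- to sixfold weaker in T7 buffer, so 6.5 normally belongs in the opening screen.

**2. Does that concern apply here?**

It does not. The sensor must operate at 7.8, so the measurements already reflect the output that the team can use.

**3. What should the team do?**

It should keep the top two as planned, with no acidic screen.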